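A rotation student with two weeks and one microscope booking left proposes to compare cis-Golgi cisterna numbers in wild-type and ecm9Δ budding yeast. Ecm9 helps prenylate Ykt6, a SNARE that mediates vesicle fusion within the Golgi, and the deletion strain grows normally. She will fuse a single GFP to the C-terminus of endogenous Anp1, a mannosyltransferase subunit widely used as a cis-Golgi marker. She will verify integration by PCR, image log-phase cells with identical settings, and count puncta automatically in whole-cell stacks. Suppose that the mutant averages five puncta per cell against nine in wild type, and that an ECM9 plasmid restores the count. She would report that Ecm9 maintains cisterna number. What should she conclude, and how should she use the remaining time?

Counting puncta measures cisternae only if the marker labels them equally well in both strains. Anp1 earned its reputation in cells with normal trafficking. It is known to be a membrane protein that stays in the early Golgi by continual vesicular recycling as cisternae mature. Ykt6 supports fusion within the Golgi, so this deletion could disturb the very process that positions the marker.

If retrieval falters, Anp1 could disperse into vesicles or travel onward to the vacuole. Nine cisternae might remain, with only five bright enough to pass the detection threshold. Identical settings would preserve that bias. The ECM9 plasmid would restore either cisternae or marker retention, so rescue establishes the responsible gene without separating the explanations.

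Other objections are weaker. Whole-cell stacks exclude puncta lost outside one focal plane. Normal growth and log-phase sampling argue against general sickness, although yeast can grow well with imperfect Golgi enzyme retention. The GFP tag could aggravate a retention defect, which PCR would not reveal, but that would most likely act through the same loss of labelling.

The useful comparison is therefore a marker that reaches the compartment differently. Another mannosyltransferase could fail alongside Anp1 and give false confirmation. Grh1 is known to attach to early Golgi membranes from the cytosol, making it less dependent on vesicular retrieval. It also lies near ER exit sites, so its overlap with Anp1 in wild type provides the necessary reference.

She should spend the remaining days adding a red tag to Grh1 in the Anp1-GFP strains, then use the single booking to image wild type, mutant and rescue in both channels. Preserved Grh1 counts with faint or absent Anp1, especially alongside vacuolar GFP, would indicate failed retention. A parallel fall in both counts, with the remaining puncta still bright, would support fewer cisternae.

Marker loss seems the likelier explanation, though it remains unproven. For now, the defensible conclusion is that Ecm9 is needed for the normal number of detectable Anp1-GFP puncta, and the claim about cisterna number should wait for that session.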